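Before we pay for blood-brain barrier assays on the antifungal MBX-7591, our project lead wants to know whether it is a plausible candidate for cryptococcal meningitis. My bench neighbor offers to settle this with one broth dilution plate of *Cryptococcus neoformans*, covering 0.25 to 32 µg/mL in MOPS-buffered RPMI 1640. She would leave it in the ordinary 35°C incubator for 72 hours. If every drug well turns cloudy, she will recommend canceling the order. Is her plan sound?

A row of cloudy wells is what this yeast gives when its plate sits in air. In *C. neoformans* broth cultures, MBX-7591 does little in air but stops growth at around 2 µg/mL in host-like 5% CO2. Her cancellation would therefore rest on a test that misses the activity.

She should fill duplicate plates from one suspension, at 1,000 cells/mL, and cover them with gas-permeable membranes. One goes in air and one in 5% CO2, at her planned temperature and time. She should report each plate's minimum inhibitory concentration (MIC), the lowest dose without visible growth, judged against its own drug-free wells.

"How much can we stake on that," the lead might ask, "and what if the second plate doesn't work?"

A repeatable drop of fourfold or more shows real activity in broth, though which MIC forecasts a cure is unsettled. If controls grow poorly or the pH shifts, repeat with another isolate or pH-matched medium. If both plates are negative with healthy controls, cancel. If either shows useful potency, place the order.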